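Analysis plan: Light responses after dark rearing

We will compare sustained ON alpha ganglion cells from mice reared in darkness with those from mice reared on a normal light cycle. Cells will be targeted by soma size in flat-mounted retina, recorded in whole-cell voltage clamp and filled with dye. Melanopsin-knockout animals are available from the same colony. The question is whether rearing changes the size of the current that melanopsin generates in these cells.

These recordings are made in voltage clamp, so a melanopsin current does not have to trigger spikes to be measured. Synaptic blockade undercounts weak subtypes in extracellular recordings, probably because their currents stay below spike threshold once synaptic drive is removed. Such surveys need an additional drug-free comparison of cone-matched spectra, with either test accepted. Here we measure the current directly, so standard blockade is appropriate, and we will proceed as follows.

1. We will dark-adapt both groups identically and target cells under infrared illumination, recording one cell per retinal piece to limit prior light exposure.
2. We will hold each cell near the chloride reversal potential and monitor series resistance, using exclusion limits fixed before recording begins.
3. We will apply 80 µM DNQX and 130 µM DL-AP4 and require the fast synaptic response to a dim flash to disappear.
4. We will present bright 10 s steps of 460 nm light at one calibrated intensity, allowing the holding current to recover between steps.
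5. The outcome will be the mean inward current over the final 5 s, relative to the 10 s before onset. Every technically sound cell with confirmed ON alpha morphology will be included, however small its response.
6. An analyst unaware of rearing condition will fit a mixed model with rearing as a fixed effect and animal as a random effect. We will report the difference with its 95% confidence interval, and repeat the analysis after dividing current by cell capacitance.

Laboratories have had mixed results in detecting weak melanopsin responses, so whoever runs the rig should first check that currents in normally reared cells stand clear of baseline noise. The same protocol should produce no slow inward current in the knockouts. Once those checks are met, the blockade measurement answers the question.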